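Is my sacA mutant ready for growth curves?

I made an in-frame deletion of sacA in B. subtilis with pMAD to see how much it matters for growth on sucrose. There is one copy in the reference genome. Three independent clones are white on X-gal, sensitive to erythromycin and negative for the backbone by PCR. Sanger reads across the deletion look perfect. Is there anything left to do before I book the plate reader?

You could wrongly conclude that sacA hardly matters if you measure a clone that still carries it. Some clones pick up a copy of the target at another locus during pMAD deletion, whatever the copy number in the reference. Your Sanger reads cover the original site, and your other tests follow the vector, so all of them could pass with sacA sitting elsewhere.

Order two primers that both bind within the part you removed. Keep them off the homology arms, the codons you retained and anything shared with paralogs. Then set up these reactions:

- Parental DNA with the new pair must give a band.
- Water with the new pair must give nothing.
- Each clone's DNA with primers for an unrelated locus must give a band.
- That same DNA with the new pair must give nothing for the clone to count as a knockout.

If the last reaction amplifies, restreak and prepare fresh DNA to exclude a mixture or contamination. Drop persistent positives.

Evidence for these copies is limited, and it establishes neither their frequency nor their expression. Your clones may well be fine, and this PCR takes an afternoon.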